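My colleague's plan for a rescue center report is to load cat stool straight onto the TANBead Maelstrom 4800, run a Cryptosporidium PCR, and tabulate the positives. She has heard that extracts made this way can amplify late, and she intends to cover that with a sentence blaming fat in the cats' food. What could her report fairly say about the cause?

Extracting directly and adding a disclaimer can still miss infections. She can attribute late amplification of spiked DNA to carried-over inhibitors, but lipids are only a possible culprit. If a spike lags water by over three cycles, she should pilot a wash on paired aliquots: mix 100 mg with 1 mL of 2:1 chloroform:methanol in a hood, spin, and extract the dried solids. The whole procedure typically removes three to four cycles of delay and keeps positives. Since some inhibition remains, she should keep spiking, and adopt the wash if delays fall and known positives amplify no later.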